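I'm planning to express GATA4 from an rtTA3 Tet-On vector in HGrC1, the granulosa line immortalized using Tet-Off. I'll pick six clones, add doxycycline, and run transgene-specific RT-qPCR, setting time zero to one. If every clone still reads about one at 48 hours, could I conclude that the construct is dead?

Your interpretation assumes that an established host is ordinary in a respect you haven't tested. Stocks carry their own losses and additions, whose effects get blamed on the experiment. One standard mating partner in the fungus Neurospora, for example, largely fails to mutate duplicated DNA, probably through a defective gene, and so makes the species' rate look too low.

Your host has an addition, the Tet-Off activator tTA. It raises your time-zero value, so you could discard six working clones.

HGrC1's tTA turns on Tet-responsive promoters without doxycycline, despite your rtTA3, and the drug probably adds little. Look at baseline ΔCt, meaning transgene Ct minus reference Ct. Scarce transcript suggests failed delivery or activation. Abundant transcript suggests that the promoter was already on, in which case use a cumate switch or a tTA-free host for timed expression.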